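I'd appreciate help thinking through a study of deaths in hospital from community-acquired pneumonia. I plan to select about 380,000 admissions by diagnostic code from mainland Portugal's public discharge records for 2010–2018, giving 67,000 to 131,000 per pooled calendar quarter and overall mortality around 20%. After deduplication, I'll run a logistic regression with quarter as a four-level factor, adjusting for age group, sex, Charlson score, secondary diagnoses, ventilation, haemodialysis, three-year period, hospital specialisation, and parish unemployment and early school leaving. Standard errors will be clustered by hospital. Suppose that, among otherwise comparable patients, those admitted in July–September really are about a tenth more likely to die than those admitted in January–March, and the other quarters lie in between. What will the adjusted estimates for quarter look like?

Let's start with what the model does to the effect. If comparable patients have a 20% risk in winter and 22% in summer, the odds are 0.250 and 0.282, giving an odds ratio of about 1.13. Could choosing logistic regression manufacture that difference? With four freely estimated quarters and this many deaths, we impose no seasonal shape. A probit or log-link model would change the scale, but erasing or reversing the contrast would take severe misspecification, which we have no reason to expect.

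Next we ask what the adjustments do besides making patients comparable. Ventilation, haemodialysis and some secondary diagnoses can follow deterioration, so they could absorb part of a seasonal effect. They would have to carry most of it to erase our result, and we are supposing that the excess holds among otherwise comparable patients. Refitting without them will show how much they matter.

Finally, clustering changes our uncertainty without moving the estimates. Roughly 14,000 summer deaths and 25,000 winter deaths give a standard error near 0.012 on the log odds ratio. Even doubling that leaves the effect clear.

With January–March as reference, we should see a July–September odds ratio of roughly 1.13, perhaps slightly higher because high-risk patients contribute more extreme odds ratios. The 95% interval should be around 1.09–1.17, depending on clustering, with the other quarters between 1 and the summer value. Standardising the predicted risks should recover a risk ratio near 1.10, or about two extra deaths per hundred admissions, even though winter has more deaths in total.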